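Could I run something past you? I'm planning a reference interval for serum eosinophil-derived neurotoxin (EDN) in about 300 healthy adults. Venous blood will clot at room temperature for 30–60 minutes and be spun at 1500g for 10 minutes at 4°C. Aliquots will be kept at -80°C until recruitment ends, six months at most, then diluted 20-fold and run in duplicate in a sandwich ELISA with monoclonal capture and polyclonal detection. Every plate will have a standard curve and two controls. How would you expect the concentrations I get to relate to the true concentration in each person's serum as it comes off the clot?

Let's follow the EDN from the tube to the plate. Clotting does more than remove fibrinogen, because it also lets eosinophils release EDN, so serum generally reads above plasma and depends on clotting time and temperature. But we are asking about the serum as it comes off the clot, and that released protein is part of its true concentration. The cold, moderate spin slows further release and pellets the cells. Provided we draw off the serum cleanly, few eosinophils will remain to burst on freezing.

Next we have the freezer, where degradation or unfolding could remove the epitope needed for capture. EDN is a compact ribonuclease held together by four disulfide bonds, and at -80°C proteolysis is effectively stopped. To move the interval appreciably, we would need to lose something like 10% or more. Six months in aliquots with a single thaw should cost much less than that, probably less than we could distinguish from assay variation.

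Then we have the plastic and the diluent. EDN is cationic and could stick to tube walls from a clean, dilute solution. Here it is at roughly tens of nanograms per millilitre among about 70 mg/ml of serum protein. Even after 20-fold dilution, we have around 3 mg/ml competing for those surfaces, so losses should be small. That dilution also weakens matrix interference and brings typical samples to roughly one or a few nanograms per millilitre, which suits a sandwich ELISA.

So we should expect the dilution-corrected results to track each person's true serum concentration closely, within ordinary assay error of roughly 10% and the kit's calibration, with no meaningful downward bias from storage. The plan stands, and the interval will apply to serum clotted for 30–60 minutes at room temperature and measured with this assay.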